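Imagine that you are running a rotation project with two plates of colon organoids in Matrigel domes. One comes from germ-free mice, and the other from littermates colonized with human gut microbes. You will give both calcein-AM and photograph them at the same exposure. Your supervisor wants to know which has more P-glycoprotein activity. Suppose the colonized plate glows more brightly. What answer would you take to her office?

Many of you want to say that the bright plate pumps less. Those organoids do look brighter, but stain colon tissue from colonized mice and you find more P-glycoprotein, not less.

So think about what a photograph measures. The dye must enter a cell, and esterases must cleave it before it fluoresces. Faster cleavage could brighten a cell even while it pumps more, though that is only one possible explanation here. Now think about geometry. These organoids usually have their apical surface on the inside. The pump sends its cargo into a closed lumen, and you are photographing the whole ball, lumen included.

How do you check? Give each group a saturating dose of a selective P-glycoprotein inhibitor, keep uninhibited wells alongside, and hold the imaging settings fixed. Watch the gap between groups, because both getting brighter doesn't settle it. A gap that stays tells you something else contributes.

With only your two original plates, tell her that the colonized organoids are brighter and that you don't know which group pumps more.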